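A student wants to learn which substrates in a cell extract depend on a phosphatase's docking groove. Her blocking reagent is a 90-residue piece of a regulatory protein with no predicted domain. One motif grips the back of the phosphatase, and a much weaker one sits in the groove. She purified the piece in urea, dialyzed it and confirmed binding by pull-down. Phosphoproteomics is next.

**Most people would simply add excess fragment, so why hesitate?** Local structure may align the motifs, and dialysis may not restore it. The strong motif would still bind, leaving the groove open and dependent substrates looking independent.

**What should she do instead?** She should purify it cold without denaturants, then titrate it against a fluorescent groove-specific probe. A competition constant near the overall dissociation constant supports simultaneous binding.

**Is her existing batch certainly damaged?** No, the evidence for this effect is limited. Testing it beside native material in that assay will tell her.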